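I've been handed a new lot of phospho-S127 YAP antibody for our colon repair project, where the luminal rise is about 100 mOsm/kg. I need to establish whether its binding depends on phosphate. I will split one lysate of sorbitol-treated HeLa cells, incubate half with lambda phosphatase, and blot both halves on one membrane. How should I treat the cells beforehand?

The obvious choice, 0.4 M, far exceeds our tissue's disturbance, and an exaggerated stimulus can drive signaling in a different direction. Here, 0.2 M or more adds phosphate to YAP, while a colon-like 0.1 M can reduce phosphorylation through OXSR1 and induce target genes. Reports conflict, so any later claim about repair will need its own dose check.

Could that reversal change this answer? It would have to enter through a comparison of stressed and unstressed cells. Both my samples come from one tube, so whatever sorbitol does is shared, and only the phosphatase distinguishes them. I simply need plenty of phosphorylated YAP.

I'll use the standard 0.4 M for 20 minutes. A phosphate-dependent antibody should lose its band in the digested half, while total YAP remains.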